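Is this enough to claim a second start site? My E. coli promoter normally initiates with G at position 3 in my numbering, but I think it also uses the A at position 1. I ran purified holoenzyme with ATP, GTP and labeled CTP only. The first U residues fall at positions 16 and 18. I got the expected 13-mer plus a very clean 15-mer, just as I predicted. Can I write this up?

Your U positions are two apart, exactly like your starts. Omitting UTP makes an imperfect block, and normal RNA that gets past 16 stops at 18, giving 18 − 3 = 15 nucleotides. That could account for your whole extra band.

Repeat with γ-32P GTP as the only label, no phosphatase, and an inactive-enzyme control. This tags the normal start's 5′ end, so a radioactive 15-mer demonstrates read-through. Test position 1 separately with γ-32P ATP, remembering that both RNAs may be present. Until then, upstream usage lies anywhere from zero to what the band suggests.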